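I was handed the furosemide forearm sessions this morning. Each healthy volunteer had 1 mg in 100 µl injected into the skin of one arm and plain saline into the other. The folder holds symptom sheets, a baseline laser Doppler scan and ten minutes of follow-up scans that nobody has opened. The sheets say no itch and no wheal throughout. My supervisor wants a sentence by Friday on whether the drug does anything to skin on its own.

I should measure flare in both arms and subtract saline from drug for each person. Those sheets cannot settle this, because vessels can dilate unfelt.

I'll count contiguous pixels around each injection exceeding that site's baseline mean plus two standard deviations, then multiply by pixel area. I expect around 3 cm² from saline and about double from furosemide, an extra 3–4 cm². Not every lab finds the same, so I need to check that in our scans. Anyone adding a challenge later will need this background before interpreting their result.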